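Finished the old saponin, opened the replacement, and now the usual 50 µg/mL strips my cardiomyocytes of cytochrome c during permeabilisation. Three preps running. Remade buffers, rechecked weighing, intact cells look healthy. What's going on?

The new saponin is very likely more potent than the old. It's a variable plant extract, and the active content can differ severalfold between products and lots, so 50 µg/mL may now be enough to damage the outer mitochondrial membrane. The old bottle may also have taken up moisture over time. Compare the sapogenin content on the two certificates of analysis, but treat that only as a rough guide.

I'd split one prep and try 0, 5, 10, 20, 30 and 50 µg/mL, keeping cell density, time and temperature fixed. Trypan blue will quickly show the lowest dose that permeabilises over 90% of the cells. Check that dose and its neighbours by respirometry, with substrates and saturating ADP followed by 10 µM cytochrome c. You want the full ADP-stimulated rate with a cytochrome c response below about 10 to 15%. If you measure loss by blot or staining, pick the dose that releases a cytosolic marker such as LDH while retaining cytochrome c. Should the window be narrow, shorten the exposure and wash promptly.

If even the lowest effective dose causes loss, consider calcium. Permeabilisation exposes mitochondria to anything carried over from the isolation, and overload makes them swell and rupture. Hypercontraction as the saponin goes in is the giveaway. Wash in calcium-free solution first, and check the buffer's EGTA and pH. Also check whether recent yields have been lower, since fewer cells in the same volume means more detergent per cell.

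Failing that, ask the supplier for the old lot, or switch to titrated digitonin or recombinant perfringolysin O, which is more forgiving of mitochondria. Adding 10 µM cytochrome c can keep respiration measurements going meanwhile, but I wouldn't pool those or the three affected preps with earlier data.

Once you have a working dose, write the lot number into the protocol, store the bottle dry, and titrate its successor before it runs out.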